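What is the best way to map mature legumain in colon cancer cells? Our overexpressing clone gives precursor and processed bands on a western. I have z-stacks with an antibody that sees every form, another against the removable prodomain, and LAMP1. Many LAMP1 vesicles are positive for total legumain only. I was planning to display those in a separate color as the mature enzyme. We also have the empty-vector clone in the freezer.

Thaw the empty-vector clone and run a reducing western first. If it has prolegumain but no detectable processed band, it is your key control. Otherwise, find cells that meet that condition, and don't assume an inhibitor achieves it.

The reason is that a prodomain can be present yet inaccessible after fixation, even though its antibody works on denatured protein. Your coloring would then exaggerate mature legumain.

Process both clones side by side with identical staining and acquisition, from three or more independent cultures. Sum each stack, select each cell's cytoplasm without the nucleus, and calculate 100 × SD / mean intensity for both antibodies. Get their Pearson correlations with LAMP1 from the unprojected volumes. Then compare the gap between antibodies across clones.

If the control retains the gap, drop the "mature" label and write "legumain lacking accessible prodomain." If only the cleaving clone shows it, verify with a cleaved-end antibody or a vesicle blot.

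Masking has been inferred from limited evidence, so also test knockout cells and confirm that both antibodies recognize endogenous and introduced legumain.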